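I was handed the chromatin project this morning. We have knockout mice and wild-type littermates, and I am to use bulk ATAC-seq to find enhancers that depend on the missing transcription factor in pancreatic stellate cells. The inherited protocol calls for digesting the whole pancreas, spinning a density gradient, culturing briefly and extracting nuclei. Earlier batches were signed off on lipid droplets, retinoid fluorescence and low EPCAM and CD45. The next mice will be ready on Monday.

The whole pancreas goes into the digest, surface included, yet nothing on the sign-off sheet detects mesothelium. A batch could pass with something near a third of its nuclei coming from those cells. If the knockout changes that share, I would mistake cell-type peaks for regulated enhancers. Adding FABP4 would get me nowhere, since both populations express it.

I cannot assume that fraction applies here, as it rests on little evidence. I need counts from each mouse on extraction day, while the cells are still intact. I will reserve one aliquot for GPM6A and SCA1 staining, to tally mesothelium and fibroblasts over total nuclei. Another will go to qPCR, with Msln and Upk1b reporting mesothelium and Dpt and Ly6a reporting fibroblasts.

I should book the sorter now. If either genotype carries much mesothelium, I will put both through the same gate, keeping retinoid-positive, SCA1-positive cells and rejecting F4/80, CD31 and CD45. Then I will redo both assays, expecting to lose most of the mesothelial signal and keep Dpt. I also want Acta2 from sorted and unsorted cultures, in case the handling activates them.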